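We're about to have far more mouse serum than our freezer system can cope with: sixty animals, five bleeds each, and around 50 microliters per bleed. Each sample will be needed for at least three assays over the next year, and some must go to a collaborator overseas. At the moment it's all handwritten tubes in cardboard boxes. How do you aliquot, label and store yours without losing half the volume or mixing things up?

I'd split each bleed into one working tube and two reserves, with printed labels, and store them at -80 °C. Antibodies tolerate a few thaws well, whereas tiny aliquots lose volume to evaporation and tube walls.

1. Check your yield. If 50 µL means whole blood, expect only 20 to 25 µL of serum and make just two aliquots. From 50 µL of serum, allow 20 µL for work, 15 µL for the collaborator and 15 µL as backup.
2. Use 0.5 mL or smaller conical polypropylene tubes with gasketed screw caps. Ideally, buy 2D-barcoded ones in 96-position racks, which fit all 900 aliquots in about ten racks and suit multichannel pipettes. Ordinary O-ring tubes in gridded boxes are cheaper if you have room.
3. Label before bleeding, using cryogenic labels with the animal, bleed and aliquot, such as M023-B3-A. Check the animal's ID against the tube at collection.
4. Keep one shared spreadsheet with a row per tube, recording ID, group, date, position, volume remaining and thaw count.
5. Give each bleed its own racks, with each animal always in the same position so that errors stand out. Keep the backups in another freezer.
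6. Thaw on ice, mix and spin before opening. For ELISAs, dilute 2 µL into 198 µL of PBS with 1% BSA and 0.02% azide, which keeps for a few weeks at 4 °C. Use neat, azide-free serum for cell assays.
7. Ship on dry ice with a courier that replenishes it, early in the week, with a manifest. Ask your collaborator about import permits and animal health declarations now, as these can take weeks.

If you're measuring cytokines or complement, make single-use aliquots sized to each assay instead, because those tolerate thawing less well. For your existing handwritten tubes, inventory them on dry ice and add labels rated for frozen surfaces, since transferring the serum would cost you volume.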